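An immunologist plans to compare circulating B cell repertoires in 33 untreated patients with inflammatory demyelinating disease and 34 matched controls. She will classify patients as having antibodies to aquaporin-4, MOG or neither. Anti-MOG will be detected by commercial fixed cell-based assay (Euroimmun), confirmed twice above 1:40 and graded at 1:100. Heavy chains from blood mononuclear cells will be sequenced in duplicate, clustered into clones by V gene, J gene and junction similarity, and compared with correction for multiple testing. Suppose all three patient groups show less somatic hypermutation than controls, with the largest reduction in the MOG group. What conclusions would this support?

A fixed cell-based assay detects serum antibody binding to MOG expressed on transfected cells. Fixation can alter epitopes, costing some sensitivity and allowing occasional false positives, mainly at borderline titres. Requiring two positives above 1:40 in patients with demyelinating disease makes substantial misclassification unlikely. An occasional wrong assignment would tend to blur differences between patient groups, and could not create a reduction that all three share.

Heavy-chain sequencing measures hypermutation as divergence from germline V genes, which accumulates as B cells pass through germinal centres.

The results would therefore support a less mutated circulating B cell repertoire across all three forms of disease, most pronounced in the MOG group. As the patients are untreated, therapy does not explain it. This is consistent with a larger contribution from naive or extrafollicularly activated cells, or with mutated memory cells leaving the blood. The finding is an association in the overall repertoire, so it does not establish cause or describe the autoreactive clones themselves. Calling the MOG group statistically distinct would rest on direct comparisons with the other patient groups.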